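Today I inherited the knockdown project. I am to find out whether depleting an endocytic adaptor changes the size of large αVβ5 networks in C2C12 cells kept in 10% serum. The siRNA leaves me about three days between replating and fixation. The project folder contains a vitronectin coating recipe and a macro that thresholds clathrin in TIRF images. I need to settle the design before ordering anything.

My controls must make networks before the knockdown fades. Vitronectin would need around ten days, so I could end up comparing two groups with no large networks in either. Fibrillar collagen I should deliver them within three.

I will mix cold rat-tail collagen (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer at 8:1:1, aiming for pH 7.4 with 26 mM bicarbonate and 20 mM HEPES. After a 3-minute spin at 9,000 g and 4 °C, I will smear it very thinly over cold glass. It gets 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂, and stays wet until seeding.

The macro must change too. Networks are largely clathrin-free, so it could mistake smaller plaques for smaller networks. I will build masks from αV plus stonin1, exclude vinculin-positive adhesions, and report clathrin's share of each mask separately.

Since the speed difference has been illustrated rather than quantified, I will first score network-bearing cells on both surfaces daily for three days.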